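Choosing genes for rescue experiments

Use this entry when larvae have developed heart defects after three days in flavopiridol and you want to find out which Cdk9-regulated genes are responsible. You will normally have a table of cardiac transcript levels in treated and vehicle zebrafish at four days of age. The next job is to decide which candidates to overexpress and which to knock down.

1. Before ordering reagents, measure candidate transcripts and polymerase II phospho-Ser2 within hours of dosing and at harvest. Phosphorylation can return despite daily dosing, and gata4 can go from depleted to elevated.
2. Calculate treated over same-age control phospho-Ser2 after normalising, because a return towards one suggests adaptation.
3. Design each rescue to oppose the earliest expression change seen with that ratio clearly below one. Otherwise, you might knock down a gene that needs restoring.
4. Distrust late reversals even with low phosphorylation, because transcripts can rebound anyway, as in cancer cells given other CDK inhibitors.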